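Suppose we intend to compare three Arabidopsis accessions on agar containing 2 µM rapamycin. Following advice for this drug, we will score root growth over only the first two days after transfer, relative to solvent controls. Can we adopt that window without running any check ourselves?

A window's growth is the sum of its daily gains, so it shows inhibition best when every included day is inhibited. Wild-type inhibition lasts one or two days with 10 µM rapamycin on Phytagel, but your dose, medium and accessions may behave differently. The window must therefore come from your own time course.

Mark tips daily and calculate, for each accession, that day's treated growth divided by that day's solvent growth. If the ratios stay down, use totals. If they rebound, confirm a sizeable, repeatable dip, then try one shared window covering it.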